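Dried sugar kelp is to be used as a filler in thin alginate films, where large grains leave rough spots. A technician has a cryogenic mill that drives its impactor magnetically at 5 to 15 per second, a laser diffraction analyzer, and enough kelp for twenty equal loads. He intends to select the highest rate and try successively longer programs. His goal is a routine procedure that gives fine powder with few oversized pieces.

**1. Which variable deserves his first loads, and why?**

Rate does, because more blows per second need not mean more breakage. Overshooting the best setting can roughly double both the mean size and the size of the coarse grains, and prolonging the run may not repair this. A time series at top speed would never reveal the better setting.

**2. How does he locate that setting?**

He assigns one load each to 8, 10, 12 and 15 per second. He chills each for 5 minutes and grinds for four periods of 3 minutes, cooling for 1 minute in between. To rank them, he divides each size class's volume fraction by its diameter, sums the results and takes the reciprocal, giving D[3,2]. Smaller is better. He also inspects D90, below which 90% of the volume lies, since big grains spoil films.

**3. How should he spend the remaining kelp?**

He varies duration at the leading rate, adopting the time at which improvement ends. He also repeats that rate and its nearest alternatives, because guidance drawn from one root may not hold for seaweed.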